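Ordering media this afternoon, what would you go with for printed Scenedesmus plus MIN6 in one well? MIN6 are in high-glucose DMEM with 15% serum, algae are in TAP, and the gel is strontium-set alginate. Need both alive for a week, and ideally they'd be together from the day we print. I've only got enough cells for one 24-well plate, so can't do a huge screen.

I'd order your usual high-glucose DMEM and TP, which is TAP without acetate, and start with three parts DMEM to one part TP. Acetate encourages algal respiration, reducing net oxygen output. Get TP with 0.75 g/L sodium nitrate replacing the ammonium chloride, which harms mammalian cells. Keep the final serum at 15%, along with your usual mercaptoethanol if you use it. Pen/strep harms the algae, so use 100 µg/mL ampicillin.

The best ratio needs a small test, which fits on your plate:

1. Use three blends, containing 10%, 25% and 35% TP, as half TP risks harming the MIN6. TP is very dilute, so add sterile NaCl to about 140 mM in the portion used for blending.
2. Give each blend four co-culture wells, two MIN6-only wells and one algae-only well. Use the last three for MIN6 in normal medium.
3. Print the algae separately, crosslink for about ten minutes in 70 mM strontium chloride, and immediately soak in unsalted TP for a full five minutes, then combine. Going straight into the blend can kill them over several days, and a quick rinse helps little. If both share one construct, soak it whole and check that the MIN6 tolerate it.
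4. Culture at 37°C in 5% CO2 under roughly 50 µmol photons/m²/s, changing medium every two days. Use red light, because blue generates toxic products in DMEM.

Check oxygen production on day three and viability on day seven. If MIN6 struggle, use less TP. If the algae fade, swap in spare prints kept in TP.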